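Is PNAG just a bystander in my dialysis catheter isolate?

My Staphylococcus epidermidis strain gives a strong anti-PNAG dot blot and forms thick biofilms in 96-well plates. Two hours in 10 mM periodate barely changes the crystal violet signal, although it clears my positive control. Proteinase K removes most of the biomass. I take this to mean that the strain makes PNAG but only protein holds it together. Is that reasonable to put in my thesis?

That pattern can arise even when both components are essential. Protease cuts proteins, whereas periodate probably leaves PNAG's backbone continuous, so some PNAG-dependent biofilms stay put while your control clears.

Try the PNAG hydrolase dispersin B at 20 µg/ml and 30°C for 30 minutes, against buffer alone. Clear detachment across replicates means your matrix needs both. If it removes only a PNAG-dependent reference, write "PNAG present, structural role not demonstrated". Periodate's reliability differs among laboratories, with some seeing no failures, so include it on that plate to check your own conditions.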